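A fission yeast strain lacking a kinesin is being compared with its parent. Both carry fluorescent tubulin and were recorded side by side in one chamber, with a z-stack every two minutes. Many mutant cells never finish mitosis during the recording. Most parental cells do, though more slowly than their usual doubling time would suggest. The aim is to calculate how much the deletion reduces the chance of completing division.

First score both strains without filming. Split each culture into filmed and unfilmed portions, match medium, temperature and timing, and score all four groups by one endpoint, such as the fraction of isolated cells that have become two or more.

The reason follows from how the counts arise. Let b be the parent's unfilmed probability of dividing, m the loss from the deletion, s the loss from imaging, and x any further loss when both act together.

| Strain | Unfilmed | Filmed |
|---|---|---|
| Parent | b | b − s |
| Mutant | b − m | b − m − s − x |

Subtracting within the filmed column gives m + x. Sharing a chamber removes s, but any extra sensitivity of the mutant remains, however often you repeat the recording. The sluggish parent already hints at stress.

The unfilmed difference gives m alone. Subtract it from the filmed difference to estimate x, with standard error √Σ[p(1−p)/n], using each group's dividing fraction p and size n. Check that independent cultures agree, and report m as the deletion's own effect.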